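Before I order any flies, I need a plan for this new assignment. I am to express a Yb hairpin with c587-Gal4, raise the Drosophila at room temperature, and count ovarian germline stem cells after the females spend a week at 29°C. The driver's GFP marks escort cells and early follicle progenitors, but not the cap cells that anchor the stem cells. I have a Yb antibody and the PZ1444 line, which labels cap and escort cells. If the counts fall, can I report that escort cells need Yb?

My counts will arise from Yb loss wherever the hairpin acts, and GFP shows only part of that territory. In the fly germarium, this driver and schedule leave Yb essentially undetectable in cap cells as well as escort cells. Both support stem cells. I will therefore stain Yb in knockdown and driver-only ovaries before and after warming, distinguishing the PZ1444-positive cell types by position and shape. I will compare each type with its control counterpart, which must stain clearly above background. My report will assign any stem cell loss to one or more of the depleted types.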